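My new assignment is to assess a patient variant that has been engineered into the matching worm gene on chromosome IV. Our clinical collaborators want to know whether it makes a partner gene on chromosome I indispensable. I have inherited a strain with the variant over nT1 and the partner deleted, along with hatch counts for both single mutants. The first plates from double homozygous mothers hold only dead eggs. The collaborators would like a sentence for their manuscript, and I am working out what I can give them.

A quick reply saying "the combination is completely lethal" could blame the variant for deaths that depend on how the strain was kept. My mothers no longer carry nT1, but that does not clear it. With him-6 plus either slx-1 or mus-81, nT1 ancestry gives apparent total lethality, whereas the recommended hT2 stocks leave up to about a fifth of embryos alive. Nobody knows why, the direct evidence is slim, and strain background could play a part. I cannot assume that my variant behaves alike or that hT2 is harmless.

Scoring additional plates would only repeat the same ancestry. What I need is a rebuild, with the variant homozygous and the outcrossed deletion over GFP-marked hT2, provided hT2 covers that locus. I will pick non-green L4s from green mothers and measure the proportion of their eggs that hatch, against the two single-mutant proportions multiplied together. I will also try passaging them without a balancer, genotype whatever grows, and test an independent allele.

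For now, the sentence is: "No eggs hatched from double homozygotes derived from an nT1 stock, and the balancer may contribute."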